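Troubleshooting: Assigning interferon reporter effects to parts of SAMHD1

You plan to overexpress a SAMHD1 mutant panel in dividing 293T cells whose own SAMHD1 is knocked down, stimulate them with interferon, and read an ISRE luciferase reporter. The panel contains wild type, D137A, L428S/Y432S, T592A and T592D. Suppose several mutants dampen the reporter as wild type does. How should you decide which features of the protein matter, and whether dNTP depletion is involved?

Likely difficulty: This panel has no dependable hydrolase-dead member. D137A looks like one because the purified protein reportedly fails to tetramerize and hydrolyze dNTPs properly. In these cells, however, it gives pools intermediate between empty vector and wild type. L428S/Y432S also reduces dNTPs, and both T592 mutants reduce them roughly as far as wild type. Suppression by the entire panel would therefore be no evidence that depletion is dispensable.

What to do:

1. Add the catalytic mutant D207N, which does not deplete dNTPs in this system, and an empty-vector sample. This is the essential repair.

2. Run three independent transfections of the expanded panel. Findings on D137A vary from lab to lab, so establish its effect under your reporter conditions.

3. Collect cells 48 hours after transfection, assay dATP, and probe the same material for SAMHD1.

4. Accept a run only when dATP drops with wild type and is alike for D207N and vector.

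5. Count D137A among the depleting constructs if it reduces dATP. Count it as nondepleting in your assay if it leaves dATP at baseline while being expressed about as well as wild type. Measure pools for any additional mutant before calling it inactive.

6. Read the reporter separately for every construct. Equal pools need not mean equal function: wild type, T592A and T592D deplete similarly, yet only T592A strongly restricts LINE-1.

Reading the outcome: If D207N dampens the reporter, that suppression does not require dNTP depletion. If well-expressed D207N fails to dampen it, the catalytic site is implicated. A mutant that depletes as fully as wild type but loses suppression points to an additional requirement.

Build the feature map with D207N as its null, and list D137A among the variants under test.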